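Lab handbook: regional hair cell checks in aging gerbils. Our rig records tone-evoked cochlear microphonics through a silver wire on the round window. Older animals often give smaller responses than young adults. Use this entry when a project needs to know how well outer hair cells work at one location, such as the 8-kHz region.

1. Set a 55 dB SPL suppressor to 8 kHz, because its frequency determines the region tested.
2. Deliver a 30 dB SPL probe at 3.8 kHz from another speaker. Closely spaced tones would isolate currents that mostly cancel.
3. Subtract the suppressed from the unsuppressed complex amplitude at 3.8 kHz to recover the saturated cells' contribution.
4. Measure this residual in young animals first, because our expectations are borrowed from chinchillas. There, it falls about 8 dB below the unsuppressed response, whereas close spacing puts it about 18 dB below and needs tenfold more averaging.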